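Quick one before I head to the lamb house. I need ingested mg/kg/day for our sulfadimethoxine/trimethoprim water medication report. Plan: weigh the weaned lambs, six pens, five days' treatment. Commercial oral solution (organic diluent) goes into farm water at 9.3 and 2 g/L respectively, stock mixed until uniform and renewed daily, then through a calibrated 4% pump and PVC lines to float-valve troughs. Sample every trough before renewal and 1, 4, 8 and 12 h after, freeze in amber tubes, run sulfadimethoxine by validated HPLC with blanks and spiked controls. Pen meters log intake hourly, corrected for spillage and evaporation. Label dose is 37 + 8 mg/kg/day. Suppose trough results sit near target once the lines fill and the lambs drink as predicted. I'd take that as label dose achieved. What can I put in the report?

Starting with the arithmetic, a 4% dilution gives 372 mg/L sulfadimethoxine and 80 mg/L trimethoprim, which matches the label if lambs drink about 0.1 L/kg/day. Corrected meters and body weights should give sound pen averages. Line filling and pump errors would show in the trough series, so those don't worry me much.

Could all that look right while the dose was wrong? Only sulfadimethoxine is measured, so I have to ask whether trimethoprim necessarily travels with it. Trimethoprim dissolves in water to roughly 0.4 g/L, and your stock asks for about five times that. The organic diluent keeps it dissolved in the bottle, but loses much of that power once diluted. Acid would help, yet sulfadimethoxine at 9.3 g/L needs alkaline conditions, where trimethoprim is mostly uncharged and poorly soluble. Good sulfadimethoxine results therefore offer little reassurance about its partner.

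A stock that looks uniform after mixing could be a fine suspension, or could crystallise over the following hours. Settled trimethoprim would then be discarded at renewal or drawn up in bursts. The final 80 mg/L is comfortably soluble, but that only helps if the drug reaches the pump. If only dissolved drug got through, intake might be roughly 2 mg/kg/day rather than 8, although residual solvent could raise that. Losses to PVC or light seem minor by comparison.

I'd make one change, which is to add a validated trimethoprim assay on the trough samples you're already collecting. Report each drug as a pen average, summing concentration times corrected intake over the day and dividing by total lamb weight. Until then, you can write: "Estimated sulfadimethoxine intake was approximately 37 mg/kg/day. Trimethoprim was not measured and may have been below its nominal 8 mg/kg/day because of precipitation in the stock." I think a shortfall is likely, though I'm unsure of its size, so I wouldn't yet report the combined label dose as achieved.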